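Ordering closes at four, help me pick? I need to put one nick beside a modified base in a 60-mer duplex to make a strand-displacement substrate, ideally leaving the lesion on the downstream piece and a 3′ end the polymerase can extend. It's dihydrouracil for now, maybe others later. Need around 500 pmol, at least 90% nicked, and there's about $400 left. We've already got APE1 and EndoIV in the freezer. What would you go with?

I'd build the nick by annealing three oligos: the 60-mer template, an upstream primer with a plain 3′-OH, and a purified downstream strand starting with 5′-phosphorylated dihydrouracil. That works for other lesions too. Order at least 2 nmol each, anneal template, primer and downstream strand at 1:1:1.5, and check on a native gel. Get the modified strand quoted now, since it could exceed $400.

- If it's too expensive or you already own the lesion 60-mer, use your EndoIV, which cuts just 5′ of dihydrouracil and leaves a 3′-OH. Titrate on 5 pmol at 37 °C, confirm 90% nicking by denaturing gel, then scale up and remove the enzyme.
- APE1 is the backup, but it can trim the new 3′ end. Use about pH 6.8 with 0.1 mM magnesium, since the usual 10 mM suppresses cutting beside damaged bases, and allow for any EDTA in your DNA.

Skip EndoIII, which removes the lesion and blocks extension.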